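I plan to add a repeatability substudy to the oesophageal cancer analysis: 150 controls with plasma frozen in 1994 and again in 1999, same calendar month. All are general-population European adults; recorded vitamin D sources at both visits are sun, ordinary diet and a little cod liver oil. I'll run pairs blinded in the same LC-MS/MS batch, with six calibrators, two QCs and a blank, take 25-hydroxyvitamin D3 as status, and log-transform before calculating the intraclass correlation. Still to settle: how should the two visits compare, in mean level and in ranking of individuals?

Let's start with what the instrument sees: molecules with the retention time and mass transition of 25-hydroxyvitamin D3. The D2 form has a different mass, so we miss it. Could that scramble people's status? We would need a sizeable share of them to carry substantial D2, which usually means taking ergocalciferol. Sunlight and cod liver oil supply D3, as does most of an ordinary European diet. We would expect roughly a few nmol/L of D2 at most in typical participants, against a D3 spread of tens, so few ranks would move much.

What could add to the signal? The C3 epimer can co-elute, but in adults it is usually only a few percent of the total and tends to track the parent compound. What could take signal away? The 1994 samples have spent five more years frozen, but this metabolite is very stable, and we have no reason to expect appreciable loss. Running pairs together also removes between-batch drift.

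Now suppose people had no lasting vitamin D level of their own. We would see a correlation near zero, except that matching on month lets season contribute: someone sampled twice in August tends to be high twice. If collection spans the year, we should therefore also calculate the intraclass correlation after adjusting for month, and expect it to be somewhat lower. Real persistence should remain, because skin type, adiposity, genetics and outdoor habits change slowly.

So we should expect similar means at the two visits, probably within a few nmol/L, and moderately well preserved rankings, with an intraclass correlation of roughly 0.5 to 0.7. Many people will shift to a neighbouring quartile, while few will cross between extremes, mostly through real biological variation. We can go ahead with D3 as the status measure and treat one sample as a useful but imperfect guide to longer-term level.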